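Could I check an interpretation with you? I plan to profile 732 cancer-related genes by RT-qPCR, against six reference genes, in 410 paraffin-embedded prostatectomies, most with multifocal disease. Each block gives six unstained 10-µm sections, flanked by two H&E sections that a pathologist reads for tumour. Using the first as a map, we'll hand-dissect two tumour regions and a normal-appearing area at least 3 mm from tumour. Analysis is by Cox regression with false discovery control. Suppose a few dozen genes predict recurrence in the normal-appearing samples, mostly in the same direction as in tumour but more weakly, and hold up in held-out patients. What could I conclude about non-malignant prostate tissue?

The first thing I'd weigh is whether the normal samples contain tumour, since a weaker copy of the tumour signal is what dilution would produce, and multifocal disease makes small foci common. However, your sections span only about 60 µm, roughly the width of a gland, and are read on both sides. A focus large enough to matter would almost always appear on one H&E, and 3 mm comfortably exceeds ordinary dissection error.

The blade, water bath and scalpel could also transfer tumour fragments, but with clean handling these should be a tiny share of the scraped tissue. At a rough 1% contamination, a gene expressed threefold higher in tumour would rise by 2%, or about 0.03 cycles, far below assay noise. Reproducing associations across dozens of genes would take substantial, recurring contamination or extremely tumour-specific transcripts, which is unlikely to explain the whole set.

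Formalin and storage also modify and fragment RNA, and both tissues share a block. That could create parallel associations, but only if damage affected targets differently from your six references and also tracked recurrence, for example through year of surgery. Normalisation removes much of this, and adjusting for surgery year and mean reference Cq would address the remainder.

You could reasonably conclude that histologically non-malignant tissue in cancer-bearing prostates carries prognostic expression information that partly parallels the tumour's, consistent with a field effect. The design would not tell you whether this precedes the cancer, is a response to it, or reflects inherited or systemic traits, nor whether it comes from epithelium, stroma or their proportions. Claiming added clinical value would also require it to hold after adjustment for grade, stage and PSA.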